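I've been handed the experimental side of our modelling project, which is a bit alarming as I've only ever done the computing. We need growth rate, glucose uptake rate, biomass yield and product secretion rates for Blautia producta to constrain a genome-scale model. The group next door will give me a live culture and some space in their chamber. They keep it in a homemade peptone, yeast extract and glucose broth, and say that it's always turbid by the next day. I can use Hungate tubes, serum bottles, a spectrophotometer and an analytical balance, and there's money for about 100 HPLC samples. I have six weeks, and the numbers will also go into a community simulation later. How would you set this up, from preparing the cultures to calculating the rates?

I'd run triplicate batch cultures in defined medium, since peptone and yeast extract supply unmeasured carbon that distorts yields.

- In weeks 1 and 2, freeze glycerol stocks, confirm identity by 16S and practise anaerobic transfers. Try a published Blautia defined recipe with 25 mM glucose, vitamins, trace metals including iron, cysteine and bicarbonate under 80:20 N2/CO2, at pH 7 and 37 °C. Passage three times. If growth fails, add 0.5 g/L yeast extract.
- In week 3, run a pilot for timing, using 10 HPLC samples. If growth turns linear with glucose left, check pH and try a bottle with an extra 5.6 mg/L ferrous sulfate heptahydrate, especially if you fall back on next door's broth. Peptone and yeast extract may supply too little iron for an acetogen, lowering your rates and yield.
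- In weeks 4 and 5, inoculate three 100 mL cultures in serum bottles at OD600 0.02, alongside glucose-free and uninoculated controls. Read OD hourly, diluting above 0.5, and check final pH. Freeze eight filtered samples per culture across exponential growth for glucose, acetate, lactate, succinate, ethanol and formate. Two runs use 48 samples, leaving 42 for controls, standards and repeats.
- In week 6, calculate rates. Calibrate OD using washed 50 mL pellets from extra exponential cultures, dried to constant weight.

Growth rate is the slope of ln(OD) against time, and yield is the slope of biomass (g/L) against glucose consumed (mM). Uptake in mmol/gDW/h is growth rate divided by yield. Secretion is growth rate times the slope of product against biomass.

Check carbon and electron balances, and leave CO2 exchange reversible in both models, because this acetogen can fix it.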